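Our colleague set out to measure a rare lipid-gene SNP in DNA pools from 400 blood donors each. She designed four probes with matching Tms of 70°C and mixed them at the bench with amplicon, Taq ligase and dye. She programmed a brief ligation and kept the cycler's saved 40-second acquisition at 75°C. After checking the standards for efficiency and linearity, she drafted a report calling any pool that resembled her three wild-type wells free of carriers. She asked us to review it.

The negative calls are not yet supported. One heterozygous donor contributes just 0.125% of a pool's alleles, and nothing shows that this ligase chain reaction can detect so little.

The main concern is the saved acquisition time. Ligation appears to continue 5–10°C above predicted probe Tms, probably through momentary binding, and the false products amplify until they hide real carriers. An excess of ten seconds can make both detection and quantification limits about three times worse while efficiency and linearity look healthy.

She should first reduce acquisition to the instrument's reliable minimum, which may be 15–30 seconds, with about 6 seconds of ligation at 54°C. Next, she should replace one probe on each strand with a shorter one melting at 65–67°C, since four long probes can cost severalfold in detection. Their partners can stay at 70°C, provided the product melts at least 10°C higher.

To even out input, she should take the initial PCR to plateau, apply exonuclease I and phosphatase, inactivate them by heating, and dilute 100- to 400-fold. Mixing the ligations cold will limit template-independent joining. A melt curve will identify the highest read temperature that preserves the product duplex, which she should refine one degree at a time.

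Each candidate setting needs frequency standards and roughly 25 wild-type samples. The standards give Ct = a + b × log10(frequency), and the wild types give a mean Ct m and standard deviation s. Detection is limited at 10^((m − 3s − a)/b) and quantification at 10^((m − 10s − a)/b). She should adopt whichever setting minimises these before considering different chemistry. This advice rests on little evidence, so her own limits should decide.

Finally, known genomic mixtures should give a slope near one and an intercept near zero when estimated log frequency is regressed on the true log value. Any later timing edit requires fresh limits. If detection remains above 0.125%, she needs smaller pools.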